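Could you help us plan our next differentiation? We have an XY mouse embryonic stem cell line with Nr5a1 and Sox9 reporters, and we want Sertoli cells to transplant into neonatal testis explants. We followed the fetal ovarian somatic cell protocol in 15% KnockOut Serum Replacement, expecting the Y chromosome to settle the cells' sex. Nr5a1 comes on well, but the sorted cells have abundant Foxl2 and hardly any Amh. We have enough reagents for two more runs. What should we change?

Add the WNT inhibitor IWR1 at 20 μM on day 4, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Without it, this protocol makes ovarian-type cells even from XY lines.

A customary 2 μM is tenfold below the dose known to work, and the minimum is unknown. Extra FGF9 is no substitute. Although BMP favors ovarian fate in embryos, functional Sertoli-like cells form in its presence, and blocking it is untested.

1. Induce epiblast-like cells for 42 hours. Then use supplemented Glasgow's medium, preferably with 10% serum replacement, although your 15% also works.
2. On day 0, aggregate with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. Keep the CHIR99021, because it drives Nr5a1 induction.
3. On day 2, switch to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
4. On day 4, switch to the IWR1, BMP4 and FGF9 medium above. Leave IWR1 out of some wells as a control.
5. Harvest around day 8, since day 6 is too early. Sort Nr5a1-high, Sox9-high, PDGFRα-negative cells, which should be nearly absent from the control.
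6. Compare Nr5a1-positive cells from both conditions. Treatment should raise Amh, Dhh and Hsd17b3 and lower Foxl2, Fst and Rspo1. Stain for AMH and PAX8 too, because Pax8-positive supporting-like cells also express Sox9.
7. Inject the sorted cells into neonatal seminiferous tubules, selectively ablate the host Sertoli cells, and culture for five to seven weeks. Look for spermatids inside donor-lined tubules.

Use your first run to confirm the markers and your second for transplantation. Evidence of function is still thin, so the explants are a real test of your line. Do not count on mature sperm.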